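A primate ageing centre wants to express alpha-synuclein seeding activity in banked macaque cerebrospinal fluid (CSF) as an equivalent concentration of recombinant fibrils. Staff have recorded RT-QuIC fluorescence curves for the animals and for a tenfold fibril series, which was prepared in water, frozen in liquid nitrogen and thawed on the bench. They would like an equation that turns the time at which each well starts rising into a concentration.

Suppose aggregate initially grows as qC × exp(kt), where C is seed concentration, q is activity per unit mass and k is the growth rate. Fluorescence appears at a fixed amount M, so lag = ln(M/(qC))/k. This rearranges to lag = a − b × log10(C), with b = 2.303/k.

Inverting this line assumes that standards and samples share q and k. Any additional sample delay Δt gives apparent/true concentration = 10^(−Δt/b). Standards running early by b hours thus make samples read tenfold low.

Freezing in water can effectively raise q after one cycle, and further after five. Dilute standards gain most, so the slope changes and a constant correction fails. Fibrils in CSF show no clear shift. Standards should therefore be made afresh from concentrated stock in seed-negative macaque CSF.

CSF can also move the kinetics in either direction, depending on the assay, and individuals differ. Spike equal doses into water and several animals' negative CSF, then convert the spread among animals through the bias formula to see how approximate the quantities are. Transfer to macaques is uncertain, so check zero, one and five cycles in each diluent.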